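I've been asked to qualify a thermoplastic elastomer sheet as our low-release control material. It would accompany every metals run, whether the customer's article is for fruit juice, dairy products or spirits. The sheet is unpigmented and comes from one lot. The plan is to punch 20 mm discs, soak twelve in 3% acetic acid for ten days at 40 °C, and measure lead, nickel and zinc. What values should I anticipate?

I notice that "low-release" would be earned under one condition and then used under several. Release isn't a fixed property like total content. It depends on how well the surrounding liquid frees each substance, so a material can look inert in one setting and leak in the next.

My discs may well show some zinc and hardly any lead or nickel. But in dairy runs they'll sit in 50% ethanol, where an elastomer with barely detectable lead in acid can give tens of micrograms per litre. Perhaps organic additives carry the metal out, although nobody has shown that. If this sheet behaves that way, I'd blame contamination and discard sound runs.

I can't treat the acid values as maxima, then. I'll soak twelve more discs in 50% ethanol, with both sets at 2 mL per cm², edges included, for the full ten days. Each liquid gets its own blanks and its own expected range. I'll accept the sheet only if, element by element, the higher of its two results is still low enough.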